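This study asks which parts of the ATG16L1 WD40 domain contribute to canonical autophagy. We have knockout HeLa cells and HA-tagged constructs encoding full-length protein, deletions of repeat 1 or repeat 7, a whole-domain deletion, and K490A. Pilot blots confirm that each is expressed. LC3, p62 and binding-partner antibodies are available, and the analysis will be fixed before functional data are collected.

**Predictions.** We will not assume that smaller deletions are milder. Either repeat deletion breaks the closed propeller and should leave LC3-II near knockout levels, even with bafilomycin. Whole-domain deletion should permit canonical lipidation but may delay it by hours and suppress basal turnover. K490A should impair single-membrane lipidation while sparing the Torin1 response, making it our preferred construct for separating the pathways.

**Lines.** We will compare stable, expression-matched lines alongside knockout cells. The full-length rescue must behave like parental cells, because excess ATG16L1 can inhibit autophagy.

**Induced flux.** We will measure LC3-II and p62 after 0, 1, 3, 6 and 12 hours of starvation or Torin1, adding 24 hours for Torin1. Paired wells will receive vehicle or a bafilomycin pulse of fixed length. Flux equals LC3-II divided by loading control with bafilomycin, minus the same ratio without it. Lines that respond late will be classified as delayed, and those remaining at knockout levels as inactive. A single endpoint could make a delayed line appear either normal or inactive.

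**Basal turnover.** We will label proteins with azidohomoalanine for 18 hours, chase for two hours, and measure the fraction remaining 12 hours later. Higher retention means less degradation. Untreated lines will be compared directly, because scaling each to its own control conceals basal defects.

**Binding.** We will co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. A repeat deletion can eliminate FIP200 binding even with the site present. Reduced FIP200 or WIPI2 binding with preserved ATG5 binding will suggest faulty recruitment.

**Interpretation.** If a repeat deletion performs worse than whole-domain removal, we will suspect interference from the remnant and will not assign that repeat a specific function.

**Limits.** These predictions rest on limited evidence from tagged constructs, especially for repeats other than repeat 2. Other labs find whole-domain removal largely harmless, so anyone following this plan should verify each defect in their own lines.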